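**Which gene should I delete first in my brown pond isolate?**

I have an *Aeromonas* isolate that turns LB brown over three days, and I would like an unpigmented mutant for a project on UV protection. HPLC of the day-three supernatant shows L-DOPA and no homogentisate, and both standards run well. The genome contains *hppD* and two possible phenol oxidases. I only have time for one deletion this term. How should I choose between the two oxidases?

**Best answer**

Most people would rank the oxidases by similarity to known tyrosinases and delete the top hit. However, your chromatogram has not ruled out *hppD*. Homogentisate (HGA), the precursor of pyomelanin, can be almost gone while a culture is still darkening, probably because it oxidizes quickly and the products keep polymerizing. L-DOPA settles little, since unpigmented *Aeromonas* can contain it too.

Regrow the isolate and sample as soon as you see any brown. Half a day either way can cost most of the signal. That timing rests mainly on one strain, so also sample before and after onset, at intervals of 12 h or less.

Spin at 16,000 × g for 10 min, add 100 µL of glacial acetic acid per mL of supernatant, spin again and store at −20°C. Repeat your HPLC at 290 nm, confirming any peak by spiking with HGA.

If HGA appears, delete *hppD* first. Losing both HGA and colour, then regaining both on complementation, would establish the pathway.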